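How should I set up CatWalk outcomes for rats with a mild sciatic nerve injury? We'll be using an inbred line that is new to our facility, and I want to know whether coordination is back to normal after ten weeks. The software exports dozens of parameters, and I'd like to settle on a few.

Most people start with regularity index and print position. In male A/J mice eight weeks after mild spinal contusion, however, even shams score poorly on these, and both can miss a deficit that support measures detect. Treat that as a risk to check in your rats.

Record at least three uninterrupted crossings per animal, with speeds, before surgery and in ten-week shams. If baseline scores are poor regardless of speed, first try girdle support (forepaws alone or hindpaws alone) and four-paw support. Adopt them if they separate injured rats from same-line shams, checking against speed and an independent functional score.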